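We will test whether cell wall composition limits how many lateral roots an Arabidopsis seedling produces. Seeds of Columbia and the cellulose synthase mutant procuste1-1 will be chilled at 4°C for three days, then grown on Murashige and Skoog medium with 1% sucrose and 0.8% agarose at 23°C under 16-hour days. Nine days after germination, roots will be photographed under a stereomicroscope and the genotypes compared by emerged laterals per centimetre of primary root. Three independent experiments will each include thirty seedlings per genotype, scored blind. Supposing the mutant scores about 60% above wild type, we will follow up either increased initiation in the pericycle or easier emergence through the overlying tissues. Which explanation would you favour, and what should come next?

Laterals per centimetre rises when a root makes more branches or when the root is shorter. PROCUSTE1 encodes CESA6, a cellulose synthase subunit needed for normal cell elongation, and the mutant has short, somewhat swollen roots. Shorter cells pack more pericycle cells into each centimetre, so laterals will sit closer together even if each cell is no more likely to found one.

This effect is large enough to account for the whole result. A 60% rise in density needs only a root about 38% shorter, which is quite plausible for this mutant on sucrose medium. For illustration, ten laterals on a 5 cm root give 2.0 per centimetre, while the same ten on a 3.1 cm root give about 3.2. If the mutant root were half the normal length, that density would actually mean 20% fewer laterals. Blind scoring and three experiments cannot remove this, because the length difference will recur every time.

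I would therefore favour neither explanation yet. The result would not establish that the mutant produces more lateral roots, so there may be no increase to explain.

First, return to the photographs and report emerged laterals per seedling and primary root length separately. Then clear roots of both genotypes, count and stage all primordia, and measure mature cortical cell length so that branching events can be expressed per cell along a file.

More total events, counting both primordia and emerged laterals, per root and per cell would support increased initiation. A similar total with a larger emerged fraction would support easier emergence, which you could test by inducing primordia with a gravitropic bend and timing their progress. If totals and stage distributions match wild type, the higher density simply reflects reduced elongation of the primary root.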